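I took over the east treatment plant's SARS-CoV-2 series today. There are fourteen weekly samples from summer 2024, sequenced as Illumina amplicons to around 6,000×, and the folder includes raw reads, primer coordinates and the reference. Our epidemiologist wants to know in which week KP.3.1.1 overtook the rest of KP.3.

These reads come from many infections, whose genomes carry mutations beyond their lineage's root, sometimes shared with a neighbor. One barcode per lineage cannot represent that, so the fit could shift abundance and move my crossover week. Good depth and tight bootstraps would give me no warning.

I'll run WEPP with the full mutation-annotated tree covering that summer, letting it place reads, select individual haplotypes and fit their proportions to allele frequencies. Only then will I total KP.3.1.1, including aliased descendants, against the remaining KP.3.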